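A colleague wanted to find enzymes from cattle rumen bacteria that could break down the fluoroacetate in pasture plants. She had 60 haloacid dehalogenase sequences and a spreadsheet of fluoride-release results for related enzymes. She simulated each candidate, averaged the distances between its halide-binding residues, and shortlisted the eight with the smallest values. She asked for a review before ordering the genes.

The shortlist needs rebuilding, because enzymes that only remove chlorine can have equally tight pockets. Choosing by clade will not rescue it, since the two activities are intermingled on the tree. Specificity depends partly on residues outside the active site, notably the C-terminus. She should align her candidates with the spreadsheet's positives and negatives, keeping both termini, and one-hot encode the variable columns. She should then train a random forest on the assayed enzymes and order diverse high scorers. This ranking is only lightly validated, so she should assay a few low scorers too.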